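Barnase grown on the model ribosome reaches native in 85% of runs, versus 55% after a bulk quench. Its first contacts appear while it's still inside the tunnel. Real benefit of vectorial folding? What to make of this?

It could be real within your model, but those numbers don't yet show that vectorial folding is the cause. My first suspect is the comparison, since an abrupt quench can trap chains, while growing ones often get more time to rearrange.

Early contacts are unremarkable if they're local or helical, as barnase's first helix is near the N-terminus and helices fit in the tunnel. Small tertiary clusters can fit in the vestibule. Long-range contacts deep inside suggest jamming or overly permissive walls. Jamming can happen when residues arrive faster than the chain diffuses outward, crowding it into extra contacts. If you see those, start extended chains at the same fixed lengths. If the contacts vanish, check bead insertion and slow the growth until a tenfold longer interval gives the same Q at each length, then remeasure the yield. If they return, check the wall radii and look for missing ribosomal proteins.

Then match temperature, friction and folding criterion, and give the bulk runs the same total time. If they catch up, the benefit was extra time. Use about 100 runs per condition, since with 20 each this gap is borderline.

If it survives, compare growth without the ribosome against full-length refolding while tethered outside the exit. High yield in the first supports vectorial folding, and in the second points to the surface or tether. Inspect the failed bulk runs too, because growth avoiding a specific trap is your best evidence, unless it's a mirror-image fold, which is a coarse-graining artifact.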